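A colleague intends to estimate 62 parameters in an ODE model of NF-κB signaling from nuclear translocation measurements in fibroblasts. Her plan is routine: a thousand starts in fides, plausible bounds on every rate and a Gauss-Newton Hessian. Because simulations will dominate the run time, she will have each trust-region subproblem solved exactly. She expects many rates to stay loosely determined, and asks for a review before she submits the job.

The main thing to change is the subproblem solver. Her cost estimate is sensible, but a better minimum of the local quadratic need not make a better search. On biochemical models like hers, fides with Gauss-Newton usually gets more successful starts per gradient evaluation by confining each step to the gradient–Newton plane. Greater exposure of the exact step to Hessian errors could explain this, though that is unproven.

She should choose the two-dimensional option, which works as follows for gradient g, approximate Hessian B and radius Δ.

1. Collect in v each parameter's distance to the finite bound toward which −g points.
2. Form D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).
3. Take the Newton direction −H⁺ĝ, where H⁺ is the pseudoinverse. If H is indefinite, take the eigenvector of its most negative eigenvalue instead.
4. Orthonormalize that direction and ĝ to make the columns of Q.
5. Minimize ĝᵀQq + ½qᵀQᵀHQq subject to ‖q‖ ≤ Δ, and move by DQq.

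Her bounds should stay, since widening them a hundredfold usually hurts efficiency, and steps should be free to reflect off them repeatedly. I would also build a BFGS approximation alongside Gauss-Newton and change over permanently once the radius has stayed the same for 50 consecutive iterations. That averages around one and a half times the efficiency, although a new model may gain less or even lose nearly half.

Labs disagree on the solver ranking, and it may not hold with that hybrid Hessian, so she should begin with about 100 shared starts per solver under her final settings. Runs finishing within two negative log-likelihood units of the pooled best count as successes, and she should add starts if these are scarce. She should then compare both their number and their number per gradient evaluation. Short of a clear win for the exact solver, the full job goes ahead with the two-dimensional one.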